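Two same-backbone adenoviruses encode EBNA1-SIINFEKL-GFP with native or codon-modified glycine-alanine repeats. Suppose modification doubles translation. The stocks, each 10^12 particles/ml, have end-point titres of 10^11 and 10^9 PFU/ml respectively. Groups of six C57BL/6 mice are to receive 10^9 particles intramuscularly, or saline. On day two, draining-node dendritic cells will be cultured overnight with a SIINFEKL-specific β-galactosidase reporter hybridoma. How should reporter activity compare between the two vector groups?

The native-repeat group should give the stronger reporter signal, despite its slower translation. The codon-modified group will probably be much lower and may be close to saline.

The reason is that equal particle numbers are very unequal infectious doses here. The native stock has 10 particles per PFU and the modified stock has 1,000, so the mice receive 10^8 and 10^6 PFU respectively. If delivery follows infectious titre, doubling translation leaves the modified group making roughly one-fiftieth as much antigen. The hybridoma responds to SIINFEKL on H-2Kb, and both direct presentation and cross-presentation depend on transduced cells making the protein. Its response is nonlinear, so the signals need not differ fiftyfold.

Could the titres exaggerate the difference in delivery? They could if the modified insert hinders virus growth in the titration cells, since plaque formation requires replication as well as entry. However, that would have to account for nearly all of the hundredfold gap to bring the groups level, and nothing given suggests that it does.

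As planned, a weak signal could be misread as evidence that codon modification reduces presentation. Remake the modified stock to obtain a similar particle-to-PFU ratio, confirm comparable delivery by measuring transgene mRNA in transduced cells, and then match infectious doses. Simply injecting a hundred times more of the poor stock would change capsid-driven inflammation. With delivery matched, the modified vector would be expected to give more reporter activity.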